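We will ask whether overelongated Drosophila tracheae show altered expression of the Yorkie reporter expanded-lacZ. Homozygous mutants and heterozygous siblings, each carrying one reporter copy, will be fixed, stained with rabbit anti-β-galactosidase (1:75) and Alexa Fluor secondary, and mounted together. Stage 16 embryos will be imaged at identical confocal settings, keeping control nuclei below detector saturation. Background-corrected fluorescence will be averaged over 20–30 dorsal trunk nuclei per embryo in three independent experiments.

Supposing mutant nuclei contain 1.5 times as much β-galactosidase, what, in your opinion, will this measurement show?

My first question is whether antibody fluorescence will track the amount of β-galactosidase. Indirect staining amplifies the signal, but by a roughly constant factor, with no enzymatic step to run to a plateau. To erase a 50% increase, staining would have to be nearly at its ceiling in control nuclei. That seems unlikely with one reporter copy and antibody at 1:75. Even incomplete labelling preserves the ratio if a similar fraction of epitopes is bound in both genotypes.

Next I ask what else differs between the embryos. Reporter dosage, processing and optics are matched, but an overelongated trunk meanders, so its nuclei may lie at different depths. To cancel the increase, mutant nuclei would have to lose a third of their signal relative to controls. The dorsal trunk is fairly superficial, and its bends should shift nuclei only modestly in either direction, so I expect a much smaller effect across 20–30 nuclei.

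I also notice that the detector limit is set using controls, so clipping would affect mutants preferentially and would not cancel. It would begin where control pixels exceed about two-thirds of full scale. Nuclei vary in brightness, however, and keeping the brightest controls unsaturated usually leaves most pixels well below that level. Any clipping should therefore trim the difference only slightly.

I expect the measurement to show brighter mutant nuclei, at roughly 1.5 times the background-corrected sibling value or a little less, assuming similar nuclear size. I would set the brightest control nuclei at about half of full scale and run the experiment as planned.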